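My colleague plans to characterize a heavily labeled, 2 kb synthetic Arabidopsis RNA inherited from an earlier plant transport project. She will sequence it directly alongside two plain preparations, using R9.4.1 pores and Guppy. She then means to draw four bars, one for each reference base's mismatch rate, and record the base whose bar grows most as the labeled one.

The sequencing is suitable, but those bars could mislabel the tube. Biotin on cytidine mainly lifts the U bar, mimicking pseudouridine. She should normalize each site's mismatch fraction to the controls, trying subtraction first, and see which base is overrepresented in the 100 highest sites versus the 100 lowest. That approach is unreliable for 2′-O-methylation and unproven beyond one heavily modified synthetic template, so her plant sequence needs a biotinylated cytidine standard. If it ranks as C, and control against control shows no comparable enrichment, she should record her ranked candidate. Otherwise, she should request mass spectrometry.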